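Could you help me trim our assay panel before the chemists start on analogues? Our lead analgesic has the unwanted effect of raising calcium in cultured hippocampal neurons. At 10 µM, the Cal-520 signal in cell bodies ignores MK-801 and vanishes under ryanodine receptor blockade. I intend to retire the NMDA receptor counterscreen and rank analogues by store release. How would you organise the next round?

Keep the counterscreen for now. Store-rich cell bodies can give exactly that pattern while substantial calcium enters through NMDA receptors, probably in neurites, so your ranking could favour analogues that still drive influx.

First, retest the lead at several concentrations with and without MK-801, reading neurites, somata and total cellular area separately. Then, even if imaging stays negative, measure ten-minute ⁴⁵Ca uptake, subtracting vehicle from the lead and MK-801 alone from the combination. If MK-801 reduces evoked uptake, rank your analogues on both influx and release.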